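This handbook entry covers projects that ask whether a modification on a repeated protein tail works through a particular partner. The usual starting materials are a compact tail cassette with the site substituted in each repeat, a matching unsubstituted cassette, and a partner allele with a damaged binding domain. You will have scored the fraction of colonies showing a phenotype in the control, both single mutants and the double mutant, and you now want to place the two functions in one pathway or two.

Count the cassette's repeats against the wild-type gene. If the numbers match, analyze the cross as usual. If the cassette has fewer, your double mutant is really a triple mutant, and these steps apply.

1. Test the double mutant at native repeat number before drawing any pathway. Synthesize the full array with every site substituted and place it at the endogenous locus. This step matters most, because shortening can convert epistasis into strong synergy. A normal cassette control does not exclude this, and neither does a site mutant that behaves alike at both lengths.

2. Score all eight combinations of length, site and partner genotype. The short, unsubstituted array with the mutant partner reveals whether truncation alone produces the interaction.

3. Analyze each length separately. For single-mutant frequencies a and b and negligible background, expect a + b − ab under independence and about max(a, b) under epistasis. Give uncertainty across biological replicates, because low frequencies barely separate the two.

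4. Assign the pathway from native length. Epistasis there supports a shared pathway, especially with binding evidence. Synergy only on the short array means that length buffers the combined defect. Synergy at both lengths favors separate contributions, though partial-function alleles in one pathway can synergize too.

5. Examine the short array in a sensitized background, such as cells lacking RNA interference for heterochromatin work, because hidden effects may surface there. Do not substitute a complete array deletion, which can behave differently from shortening.

6. Check a second phenotype to see whether the assignment holds. If the partner is tagged, pair its tagged wild-type version with every array allele, since a tag can mimic a double-mutant defect.

The evidence for this reversal is narrow, and its frequency and mechanism are unknown. Your own comparison of lengths will show whether it affects your proteins.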